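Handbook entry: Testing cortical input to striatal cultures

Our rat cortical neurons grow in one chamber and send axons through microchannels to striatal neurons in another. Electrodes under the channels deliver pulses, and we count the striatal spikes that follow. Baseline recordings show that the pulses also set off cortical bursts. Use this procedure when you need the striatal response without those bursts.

1. Record evoked responses in both chambers for reference.
2. Add CPP and CNQX, 50 µM each, to the cortical well. They block excitatory synapses while sparing conduction. Avoid tetrodotoxin, which can erase most downstream responses despite counterflow, probably by reaching the stimulated axons.
3. Keep the striatal fluid 2 mm higher to limit seepage.
4. Wait 20 minutes for handling effects to pass, then restimulate.
5. Confirm that cortical responses vanish and striatal responses persist, because support for this recipe comes from hippocampal cultures in one device design.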